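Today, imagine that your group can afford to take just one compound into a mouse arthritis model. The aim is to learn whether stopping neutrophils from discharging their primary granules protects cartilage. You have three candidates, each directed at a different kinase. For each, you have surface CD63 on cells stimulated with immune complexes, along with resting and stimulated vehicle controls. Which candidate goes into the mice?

Measure released myeloperoxidase before you choose, giving every candidate its own unstimulated wells. Divide each candidate's stimulated-minus-resting difference by the vehicle's, and advance the nontoxic compound with the smallest ratio across at least three experiments.

Why go back to the bench? Depending on the pathway blocked, about half the CD63 signal can survive when enzyme release has stopped entirely, so your best candidate may look mediocre. Another may look impressive merely because it lowers resting CD63. Choose that one, see no protection, and you could wrongly conclude that granules don't matter to cartilage.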